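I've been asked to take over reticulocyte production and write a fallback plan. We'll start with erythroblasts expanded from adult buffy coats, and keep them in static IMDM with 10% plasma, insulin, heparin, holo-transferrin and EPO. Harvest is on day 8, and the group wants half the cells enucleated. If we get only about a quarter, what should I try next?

My first list is more EPO, a different plasma lot and an extra feed. But every item adjusts something added on top of the same foundation. If the foundation sets the limit, a search like that can run for months without touching it, and each failure makes the cells look more to blame.

For me, the untouched part would be IMDM. Plasma makes the mixture sound physiological, yet most of the liquid still has nutrient and salt levels unlike those of blood. I could use up our buffy coats and wrongly declare the target unreachable. Some IMDM protocols do enucleate well after longer culture, but that won't meet our harvest day.

So I'll change the base first. IMDM can hold day 8 enucleation to 20–30% despite the plasma, whereas human plasma-like medium (HPLM) gives over half and more cells. The evidence is from just one laboratory, and with the responsible ingredients unknown, I have no single additive to copy into IMDM.

I'll split three donors between the bases at the same density. Both get 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, without insulin or heparin, and fresh medium on days 3 and 6. On day 8, I'll keep whichever gives more viable enucleated cells per erythroblast seeded.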